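Measuring the voltage at which a current reverses is meant to tell you which ion carries it. In certain small, fragile immune cells from tumours, however, proton currents are so slight that leak around the electrode shifts the reading. Insist on the textbook value, and you would probably discard many genuine recordings.

Now take a program that finds drug-binding pockets by scattering virtual probes over a protein. The pass mark set for soluble proteins excludes many proven pockets in membrane receptors, probably because the probes get divided among sites. In both fields, a description of the best-known positives has hardened into a definition.

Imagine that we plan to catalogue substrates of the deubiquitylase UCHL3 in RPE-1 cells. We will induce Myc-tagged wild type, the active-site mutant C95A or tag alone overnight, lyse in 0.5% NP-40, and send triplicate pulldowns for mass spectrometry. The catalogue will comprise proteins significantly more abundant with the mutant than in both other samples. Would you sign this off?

Notice that we too have decided beforehand what every positive must look like. Any group that looks different will be missing wholesale, and nothing in the final list will reveal it. Preference for the mutant is our pass mark, and substrates needing an intact, empty active site are our small cells. The catalogue would come out short while looking perfectly coherent.

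Now for something you couldn't deduce. With UCHL3, the expected difference can run backwards. The wild type brings down Ku80, a substrate at least in vitro. C95A loses it and collects mono- and di-ubiquitin, which probably fill the site.

Other deubiquitylase mutants do trap, and this evidence concerns one enzyme, so keep both baits. But before signing, make wild type against tag an independent way into the catalogue. Add a pilot ubiquitin blot, without running the 8–17 kDa region off the gel. A high smear is consistent with trapping, while strong small bands peculiar to the mutant suggest plugging. Keep wild-type-only binders either way, and if you see those bands, follow them up first.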